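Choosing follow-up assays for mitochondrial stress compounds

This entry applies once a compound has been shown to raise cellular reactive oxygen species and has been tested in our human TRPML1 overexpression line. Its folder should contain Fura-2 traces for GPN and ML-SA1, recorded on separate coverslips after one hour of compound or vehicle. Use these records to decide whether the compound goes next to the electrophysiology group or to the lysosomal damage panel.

1. Check that ML-SA1 was submaximal, because saturation can conceal enhancement.
2. Express both baseline-corrected peaks as fractions of vehicle. Reduced GPN alone cannot distinguish damage from drainage through active channels.
3. If GPN falls while ML-SA1 rises, choose electrophysiology. This suggests tonic TRPML1 activation, since oxidants can increase opening enough to outweigh partial store loss, even in our overexpressing line.
4. If both fall, start with the damage panel but keep sensitization in mind, because severe depletion masks it.
5. If only ML-SA1 falls, request currents and expression measurements, since channels may be inhibited or fewer.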